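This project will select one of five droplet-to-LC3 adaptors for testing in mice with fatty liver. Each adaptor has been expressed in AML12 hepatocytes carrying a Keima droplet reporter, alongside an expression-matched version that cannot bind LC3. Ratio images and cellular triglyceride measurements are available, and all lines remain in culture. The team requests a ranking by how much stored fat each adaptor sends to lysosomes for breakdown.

Primary endpoint. We will rank lysosomal residence after measuring reporter sensitivity for each adaptor. Heavy lipid delivery can weaken acidification, so counting acidic droplets could demote the strongest candidate, even with a successful pH 4.5 control.

Estimation. One background-corrected I560/I440 threshold, the 99th percentile in neutralized cells, will apply throughout. In every line, a lipid stain and spectrally distinct tagged LAMP1 will establish three-dimensional enclosure without requiring LysoTracker staining. Residence will equal (p − b)/(s − b), where p, s and b are the positive fractions of all, enclosed and free droplets. Enclosure counts will replace this estimate when s is near b. Each adaptor will be compared with its nonbinding partner.

Cargo fate. We will measure surface LAMP1 on unpermeabilized cells and both cellular and secreted triglyceride after six serum-free hours. Induced secretion will be retested after TRPML1 knockout. For exporting candidates, residence understates total delivery, and cellular fat loss will not be credited automatically as breakdown.

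Limits. These concerns derive mainly from engineered cell lines and will need reassessment in mice.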